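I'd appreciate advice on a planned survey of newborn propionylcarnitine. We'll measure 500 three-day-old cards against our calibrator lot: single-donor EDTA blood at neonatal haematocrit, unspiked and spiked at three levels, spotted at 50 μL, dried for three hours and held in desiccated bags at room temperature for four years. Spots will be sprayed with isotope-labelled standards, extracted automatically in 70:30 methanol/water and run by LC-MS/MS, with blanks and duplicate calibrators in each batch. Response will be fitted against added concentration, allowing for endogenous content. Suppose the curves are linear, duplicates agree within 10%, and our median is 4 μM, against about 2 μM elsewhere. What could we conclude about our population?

Let's start with what this calibration assumes. Fitting response against added concentration works for fresh or frozen spots because the amount added is still there. Our newborn cards are days old, and a week or so of ordinary storage should cost them only a few percent. Our calibrators, however, have spent four years at room temperature.

Propionylcarnitine is an ester that slowly hydrolyses to free carnitine in dried blood, and short-chain acylcarnitines are among the more vulnerable. Desiccation slows this without stopping it. How much loss would we need? Halving over four years takes only about 16% per year, which is plausible under these conditions. If half the spike remains, our slope is half what it should be, and a newborn with 2 μM reads as 4 μM.

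Would our checks notice? A similar fractional loss at every level leaves the curve linear, and duplicates have aged together. Blanks stay clean, while allowing for endogenous content deals with the intercept and leaves the slope wrong. The labelled standard is sprayed on at analysis, so it corrects for ionisation but cannot reveal earlier decay. Old spots may also release their contents less readily than fresh ones, which a surface-applied standard only partly tracks. That would push our results upward too.

We might also wonder about donor EDTA blood standing in for heel-prick blood. With haematocrit matched and labelled standards present, that difference is unlikely to approach twofold.

So we cannot conclude that our population has raised propionylcarnitine. The likeliest reading is that aged calibrators have inflated an ordinary median, plausibly near 2 μM. We should prepare fresh calibrators, store them desiccated at −20°C or below, and verify them against external quality-control spots. Then we can run the old lot as unknowns, expecting roughly half the nominal spike, and remeasure the newborn cards before reporting any population difference.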